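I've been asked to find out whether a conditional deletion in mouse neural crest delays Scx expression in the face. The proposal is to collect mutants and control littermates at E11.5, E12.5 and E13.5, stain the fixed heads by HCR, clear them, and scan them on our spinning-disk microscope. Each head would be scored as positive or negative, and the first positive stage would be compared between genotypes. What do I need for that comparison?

A delay is a difference between two onsets, so everything depends on the heads I would call negative. In fixed mouse whole mounts cleared with iDISCO+ and imaged by light sheet, the E11.5 jaw shows no Scx. Yet unfixed, fresh-frozen sections show low facial Scx at that age by confocal. If my controls had that early signal and my mutants lacked it, I could score both as blank and overlook the delay.

Our microscope is different, and whether it would escape the miss is unproven. Fixation, intact tissue, clearing or imaging could each contribute, so I can't count on a change of instrument. Nor would bright staining elsewhere reassure me, since the jaw stays blank even when doubled probe lights up ribs and limb. I'll start from the workflow that detects the early signal.

1. I'll embed unfixed embryos of both genotypes in OCT and freeze them, keeping a little tissue for genotyping. E11.5 goes in however it looks in whole mount.
2. I'll cryosection the face at matching levels and run Scx HCR on the slides, processing littermates together.
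3. I'll image by confocal without clearing, holding the settings constant.
4. I'll accept faint signal only if it exceeds a no-probe slide imaged the same way. I'll also confirm that I'm scoring the same structure in both genotypes, since signal in the face needn't be in the lower jaw.
5. I'll record the earliest detection for each genotype along with the method. A positive at E11.5 means onset at or before E11.5.

If both genotypes are positive at that first stage, they could still have started at different times. In that case I'll section E10.5 litters before saying anything about a delay. The cleared heads can illustrate the later pattern, and I'll base the timing comparison on the sections.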